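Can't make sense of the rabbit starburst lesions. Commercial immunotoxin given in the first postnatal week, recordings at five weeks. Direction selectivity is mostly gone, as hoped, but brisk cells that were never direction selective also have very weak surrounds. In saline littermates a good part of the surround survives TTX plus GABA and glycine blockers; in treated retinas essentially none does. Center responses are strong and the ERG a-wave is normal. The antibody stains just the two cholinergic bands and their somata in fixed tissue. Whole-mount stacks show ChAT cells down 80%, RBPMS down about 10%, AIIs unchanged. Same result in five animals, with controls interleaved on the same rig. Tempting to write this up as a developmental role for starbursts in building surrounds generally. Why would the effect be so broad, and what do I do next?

My best bet is that the toxin also killed horizontal cells. The surround that survives TTX and inhibitory blockers is largely theirs, and none of your counts included them. Staining shows binding in fixed tissue, whereas killing depends on uptake and vulnerability in living, developing cells. They may express the target transiently in newborns or take up toxin nonspecifically. Less likely, they survived but developed faulty coupling or feedback.

Collateral loss may differ with conjugate, age and species, so it needs checking in your rabbits. Hold the developmental claim and work in this order:

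- Stain existing treated and saline retinas for calbindin, imaging through the outer plexiform layer. Count both horizontal cell types at matched eccentricities, using neurofilament to identify the A-type and confirm any loss, since reduced calbindin expression can mimic death. On vertical sections, add CtBP2 to find displaced ribbons and DAPI to measure each layer.
- Recheck your ERGs for a reduced b-wave, since a normal a-wave says little about photoreceptor synapses.
- If horizontal cells are missing, test the targeting antibody on retina from the injection age, and inject a nontargeted conjugate. Transient expression calls for later injection or another target, while nonspecific toxicity calls for a lower dose.
- If they look normal, test their Neurobiotin coupling and whether HEPES-sensitive feedback persists.

For now, attribute the weak surrounds to the treatment. A starburst role becomes credible if surrounds still fail after a lesion that spares horizontal cells, while an equivalent adult lesion leaves surrounds intact. If no dose or age separates the two populations, use genetic ablation in mice.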